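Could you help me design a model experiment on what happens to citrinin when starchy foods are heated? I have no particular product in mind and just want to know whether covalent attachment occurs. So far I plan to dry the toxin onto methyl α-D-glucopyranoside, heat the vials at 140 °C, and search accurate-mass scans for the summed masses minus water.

Replace the glucoside with actual starch, and digest it after heating. Your substitute can make citrinin vanish with hardly any recognizable conjugate, leaving a negative result uninformative. Give the dried mixture an hour at 140 °C, then add water and heat-stable α-amylase for half an hour at 95 °C. Change your calculation too: subtract CO₂ as well as water, since the simple ester scarcely registers. In positive mode, extract m/z 369.154 and homologues spaced by 162.053. These identities are provisional, so compare against starch and citrinin processed separately.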